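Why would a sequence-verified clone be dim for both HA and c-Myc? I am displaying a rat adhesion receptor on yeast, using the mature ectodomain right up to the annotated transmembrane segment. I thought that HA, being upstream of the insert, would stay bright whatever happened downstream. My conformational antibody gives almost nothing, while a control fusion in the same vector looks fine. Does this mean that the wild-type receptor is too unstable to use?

You cannot conclude that yet. Annotated ectodomains sometimes end in a hydrophobic stretch outside the fold. Like an unremoved signal peptide, it can suppress both tags and nearly all conformational binding, probably because the entire fusion stays inside, HA included. If you find one, delete it while preserving structural cysteines and needed epitopes. Compare the two constructs over three independent inductions, dividing each geometric mean by the trimmed construct's. Recovery after trimming implicates the stretch, although the fold could also be unstable. Measure this yourself, since the precedent is a single protein.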